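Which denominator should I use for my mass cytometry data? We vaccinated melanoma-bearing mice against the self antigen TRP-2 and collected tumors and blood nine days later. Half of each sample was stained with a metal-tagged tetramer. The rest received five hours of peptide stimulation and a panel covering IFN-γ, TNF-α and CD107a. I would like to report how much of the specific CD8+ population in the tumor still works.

Report both frequencies as percentages of CD8+ cells, without dividing IFN-γ by tetramer. Whatever its label, a tetramer needs sufficient receptor density and affinity. Freshly primed, self-reactive tumor cells may fail to bind it yet respond weakly to abundant peptide, so your denominator could omit cells your numerator includes.

Evidence for this is narrow, so check background-subtracted tetramer/IFN-γ ratios yourself. Values below one in tumor but near one in blood suggest undercounting. Judge function by peptide sensitivity and by responders' IFN-γ intensity, TNF-α and CD107a, adding spleen as a reference.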